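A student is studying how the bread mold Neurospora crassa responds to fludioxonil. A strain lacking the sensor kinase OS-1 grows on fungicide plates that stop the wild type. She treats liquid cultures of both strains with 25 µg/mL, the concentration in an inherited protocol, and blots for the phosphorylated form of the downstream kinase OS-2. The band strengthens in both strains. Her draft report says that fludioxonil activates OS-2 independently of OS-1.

**1. How can a resistant mutant give this blot?**

Drug in great excess of what stops growth may reach a pathway by a second route. Resistance and acute signaling are separable, so one high dose can hide a sensor requirement that holds at lower doses.

**2. What should she do before keeping her conclusion?**

She should estimate the wild-type IC90, the concentration that reduces growth by 90%, and divide 25 µg/mL by it. She should then treat both strains with vehicle and about 1, 10 and 100 times the IC90, keeping culture age, medium and timing fixed. Plate values only roughly guide liquid dosing. Phosphorylation and target transcripts should be compared with each strain's vehicle control and with untreated wild type, since deletion can shift baselines.

**3. Which doses decide the matter?**

The lowest doses that clearly activate wild type decide it. If the mutant stays flat there but responds to another stimulus, she should report OS-1 dependence over that range, even if higher doses activate both strains. No universal multiple marks where bypass begins.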